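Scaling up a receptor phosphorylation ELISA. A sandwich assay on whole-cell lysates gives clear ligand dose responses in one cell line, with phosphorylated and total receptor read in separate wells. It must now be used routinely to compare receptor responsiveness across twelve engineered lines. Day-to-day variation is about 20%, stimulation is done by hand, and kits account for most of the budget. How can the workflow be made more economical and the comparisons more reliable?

Switch to matched antibody pairs and coat your own half-area plates, validating once against the kit. Run one full curve per line, then routinely use only zero, half-maximal and saturating doses. If brief stimulation leaves total receptor unchanged, measure it in duplicate just once per line per run.

For reliability, test all twelve lines and the parental control together at matched density, varying their positions. Add ligand from a prepared plate with a multichannel pipette, and stop in the same order and rhythm. Include aliquots of one pooled stimulated lysate on every ELISA plate to separate assay drift from culture variation.

Keep readings within the linear range, and compare phospho over total against the same day's control across at least three independent days. Repeat full curves for lines that differ.

If ligand acts at the surface, unequal surface receptor could mimic or hide altered activation despite equal totals. Check each line unstimulated by flow cytometry or biotinylation. Where levels differ, report them with phosphorylation both overall and per surface receptor.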